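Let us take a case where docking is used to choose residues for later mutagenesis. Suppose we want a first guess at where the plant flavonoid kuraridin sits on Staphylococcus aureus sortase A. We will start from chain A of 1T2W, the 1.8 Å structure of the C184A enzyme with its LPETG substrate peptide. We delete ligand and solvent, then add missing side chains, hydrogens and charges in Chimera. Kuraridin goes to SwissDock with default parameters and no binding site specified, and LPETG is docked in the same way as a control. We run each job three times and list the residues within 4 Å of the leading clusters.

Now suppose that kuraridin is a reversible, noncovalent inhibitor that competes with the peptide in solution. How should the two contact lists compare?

The first thing I would weigh is the C184A substitution, since it lies in the very site you care about. It removes one sulfur atom from the catalytic end of an extended groove. That would be decisive for an inhibitor that bonds to the cysteine, but you have specified noncovalent binding. To redirect kuraridin elsewhere, the mutation would have to reshape the groove or remove a dominant contact. The mutant retains the fold and holds the peptide, and a ligand this large spreads its contacts over many residues, so I would expect a local change in pose at most.

The other consideration is the precision of blind docking. The groove is shallow, its β6/β7 loop is mobile, and both ligands are flexible, so some clusters will land elsewhere and the peptide may not reproduce its crystal pose exactly. However, you are using a conformation that already accommodates the substrate, and its hydrophobic floor suits a prenylated flavonoid. This uncertainty should affect orientation and peripheral contacts more than the choice of site. Competition can also arise allosterically, but shared occupancy is the simpler expectation here.

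The two lists should therefore overlap substantially without being identical. Likely shared residues include Arg197, Ile182, the β6/β7 stretch around Val166 to Leu169, and neighbours such as Ala104 and Ala118, with His120, position 184 and Trp194 appearing according to how far each ligand extends towards the catalytic end. Read any Ala184 contact as Cys184 in the normal enzyme, and check the LPETG list against the deleted crystal peptide. Shared residues that recur across runs are reasonable mutagenesis candidates, although changing His120, Cys184 or Arg197 cripples catalysis, so those mutants would need a direct binding assay.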